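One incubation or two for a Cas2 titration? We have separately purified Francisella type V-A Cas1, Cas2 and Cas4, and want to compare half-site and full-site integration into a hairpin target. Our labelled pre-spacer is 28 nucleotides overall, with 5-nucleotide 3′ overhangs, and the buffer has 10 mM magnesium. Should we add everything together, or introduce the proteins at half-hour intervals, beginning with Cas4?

Best answer: Telling the products apart is no concern, because your hairpin lets a denaturing gel separate them.

Timing can matter when one enzyme must finish a job that its partner interferes with. In this system Cas1 can suppress Cas4's nuclease, so pre-spacers with long overhangs yield no detectable product when everything goes in at once.

That failure needs DNA that still requires trimming, and you have none. Your duplex already lies within the preferred 27–29 nucleotides, with overhangs of 4–6. Add everything together, using 1 µM Cas1 and a Cas2 series that covers 5–10 µM. Incubate for 30 minutes at 30 °C, then stop with EDTA and proteinase K.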